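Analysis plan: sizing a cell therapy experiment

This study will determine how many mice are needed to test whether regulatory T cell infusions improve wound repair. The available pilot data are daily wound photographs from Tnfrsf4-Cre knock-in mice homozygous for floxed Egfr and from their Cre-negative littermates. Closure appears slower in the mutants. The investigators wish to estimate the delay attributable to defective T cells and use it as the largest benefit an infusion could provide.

The conventional calculation would use the difference between littermates, but that difference may include an epidermal defect that infused cells cannot correct. This driver recombines widely in uninjured epidermis and follicles. We will therefore classify the pilot animals as combined keratinocyte and T cell mutants.

The effect size will come from irradiated, congenic, Cre-negative hosts given Cre-positive marrow with either floxed or wild-type Egfr. Wounding will follow eight to twelve weeks of recovery and confirmation of chimerism. Hosts will be Rag-deficient so that surviving T cells cannot mask a delay. The power calculation will use the difference in closure time between donor groups and its variability, once purified T cell transfer has confirmed the responsible lineage.

Mutant and control hosts given wild-type marrow will estimate the skin's contribution. If the delay follows only host genotype, the infusion experiment will not proceed.

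Because epidermal deletion is documented for only one floxed gene, we will measure it in sorted keratinocytes. Deleted bands in tail DNA will prompt B cell genotyping rather than automatic exclusion.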